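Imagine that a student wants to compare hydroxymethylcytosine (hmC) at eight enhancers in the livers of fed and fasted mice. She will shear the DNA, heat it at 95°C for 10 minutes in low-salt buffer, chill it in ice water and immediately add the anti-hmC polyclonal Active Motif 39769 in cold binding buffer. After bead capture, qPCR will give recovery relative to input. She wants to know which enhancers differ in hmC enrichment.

The heating and rapid chilling come before the antibody, so it will meet single strands.

**1. When does the other strand interfere with this antibody?**

It interferes on short duplexes. There the antibody binds CpGs in which hmC faces methylcytosine (mC) or hmC, but barely binds those in which hmC faces unmodified C. Weak binding can then be mistaken for low hmC, even though an mC cross-reactivity control looks perfect.

**2. Could a change in opposite-strand methylation during fasting create a false difference in this way?**

No, it could not. Her protocol fully denatures the DNA, so each hmC has lost its partner before binding begins. An hmC that used to face C is presented just like one that used to face mC. For the same reason, her data will describe enrichment without identifying the original pairings.

**3. How should she proceed?**

She should run the immunoprecipitation as written, with her ordinary IgG and spike-in controls. She needs no duplex test or correction factor, and should compare percentage recovery between fed and fasted animals at each enhancer.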